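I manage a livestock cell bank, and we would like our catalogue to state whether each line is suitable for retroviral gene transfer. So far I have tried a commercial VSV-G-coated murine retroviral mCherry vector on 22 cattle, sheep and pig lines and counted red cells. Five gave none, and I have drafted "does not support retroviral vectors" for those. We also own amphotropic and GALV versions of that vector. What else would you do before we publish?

Hold that wording, because you have tried only one way in. Those five lines could support the vector perfectly well once a different envelope delivers it.

First, put all three versions on all 22 lines, using equal numbers of dividing cells. Include a known susceptible line to validate the stocks, and establish each line's background from replicate wells given a matched dose of envelope-free particles. Look at negatives again later, since expression can be slow.

Next, list a line as suitable whenever any version repeatedly exceeds background, and name the envelope. A GALV-positive, VSV-G-negative line supports the core and probably has an entry block for VSV-G. Such blocks are sparsely documented and were inferred with a different core, so check single-envelope successes with a blocking antibody or receptor knockdown.

For lines that never turn red, write "not detected with these three envelopes; cause unresolved". You would need a separate entry assay to place the block after entry.

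Finally, publish each envelope's result and dose separately. Ratios to VSV-G would exaggerate performance wherever that envelope struggles.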